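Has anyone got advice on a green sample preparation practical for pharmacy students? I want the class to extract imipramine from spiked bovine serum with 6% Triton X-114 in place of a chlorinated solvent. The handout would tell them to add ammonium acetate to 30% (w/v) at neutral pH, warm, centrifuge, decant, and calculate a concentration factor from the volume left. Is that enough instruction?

Have them count the layers and find the viscous one before they decant. With human plasma, that surfactant and 20–30% ammonium acetate can leave the extract floating between two aqueous layers, and I'd suspect bovine serum can do it too. Students would pour off the top, record everything else as extract, and calculate too low a concentration factor. Reckon on roughly 100 µL of real extract per millilitre, so an extra 20 µL is already a volume error of a fifth.

Rehearse with spiked serum at both 30% and 10%. If you get a middle band, my first try would be to pour off the top and pull the bottom liquid out with a microsyringe. See how volume, recovery and matrix effect compare with a decant-only tube and the 10% tube.

My money is on 10% for the class, though. In human plasma it gives two layers and better average antidepressant recovery than 30%, with roughly another third gained at pH 10. If the rehearsal puts the surfactant at the bottom under those conditions, write 10% salt and pH 10 into the handout.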